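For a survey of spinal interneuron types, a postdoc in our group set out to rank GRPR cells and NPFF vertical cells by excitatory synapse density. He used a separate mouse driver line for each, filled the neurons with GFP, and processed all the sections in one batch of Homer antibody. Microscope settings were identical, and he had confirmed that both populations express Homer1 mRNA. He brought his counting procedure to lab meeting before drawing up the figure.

Homer's sensitivity as a synaptic marker depends on the postsynaptic cell type. NPFF vertical cells reportedly show clear puncta in their spines, whereas many synapses on GRPR cells stain very weakly. The cause is unknown, and it happens despite unreduced Homer1 mRNA and well-stained surrounding synapses. Identical processing therefore still biases his ranking against GRPR cells.

He should recount using Cre-dependent PSD95-tagRFP, preferably in both lines so that the measurements are comparable.

1. Deliver 300 nl containing roughly 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP into lumbar cord. Use 30–40 nl/min, 400 µm from the midline and 300 µm down.
2. Give any CreERT2 animals tamoxifen four to five days afterwards. Perfuse with 4% formaldehyde about 18 days after surgery.
3. Cut 60 µm sections and stain for GFP and glutamatergic boutons, avoiding red fluorophores. Include Homer in some.
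4. Image through a 63×/1.4 lens at 0.3–0.5 µm intervals, ideally with Airyscan.
5. Exclude dendrites lacking either construct. Those with Homer but no tagRFP probably missed that vector. With boutons hidden, count every tagged punctum in the spines and shafts of traceable segments, and divide by their length. Sample several regions and sections per mouse.
6. Display the boutons and calculate the fraction of puncta apposed. In crowded fields, estimate this from at least 100 puncta per region, chosen beforehand by a fixed rule at one per 3 µm square. Such sampling gives fractions only, so his densities need separable dendrites.

Most spines on accepted dendrites should contain the tag. The proportion of tagged puncta without Homer will estimate what his first approach missed in each population. He should also compare spine densities with GFP-only animals, since PSD95 overexpression can affect synapse size and number, and state that complete detection by the tag remains unproven.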